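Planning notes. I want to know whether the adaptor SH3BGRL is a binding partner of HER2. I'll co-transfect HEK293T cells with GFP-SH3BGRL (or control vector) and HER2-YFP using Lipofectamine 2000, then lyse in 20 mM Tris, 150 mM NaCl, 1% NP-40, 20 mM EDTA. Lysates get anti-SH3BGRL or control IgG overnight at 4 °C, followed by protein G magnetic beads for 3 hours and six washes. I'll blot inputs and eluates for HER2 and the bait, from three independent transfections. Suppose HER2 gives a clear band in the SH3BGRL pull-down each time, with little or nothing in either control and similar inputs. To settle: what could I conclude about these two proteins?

Co-immunoprecipitation works best on soluble complexes that survive dilution and washing. HER2 is a membrane protein, but 1% NP-40 normally solubilises it well, and its cytoplasmic region remains available to a small soluble adaptor. EDTA could disrupt a metal-dependent contact, but that would lose a band rather than create yours.

The method also assumes that the tags don't supply the binding. GFP and YFP can dimerise, and your controls don't test this directly, since anti-SH3BGRL won't capture free GFP. However, their dissociation constant is roughly 100 micromolar, far above likely lysate concentrations, and such a weak contact should not survive six washes. It is an unlikely source of a clear, repeatable band. Overexpression can favour an association that is scarce at native levels, which limits how far you can extend the result, while your clean controls argue against HER2 simply sticking to beads or antibody.

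You could reasonably conclude that SH3BGRL associates specifically with HER2 when they are co-expressed in HEK293T cells, supporting it as a binding partner. The result would not distinguish direct contact from a bridging protein. Purified proteins would address directness, and an endogenous pull-down from HER2-positive cells would extend the finding to native levels.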